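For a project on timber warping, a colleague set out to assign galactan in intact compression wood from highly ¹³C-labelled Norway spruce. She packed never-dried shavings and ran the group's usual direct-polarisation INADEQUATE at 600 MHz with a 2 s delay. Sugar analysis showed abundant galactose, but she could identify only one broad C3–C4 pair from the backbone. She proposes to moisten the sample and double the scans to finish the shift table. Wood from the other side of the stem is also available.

Switch to cross-polarisation proton-driven spin diffusion (CP-PDSD) with 30 ms mixing, and subtract opposite-wood slices at the galactose C4 shifts. Her experiment assumes the mobile galactan of primary walls. In compression wood the polymer is relatively immobile and disordered, even without drying, and its broad signals merge with cellulose. More scans cannot narrow them, moisture is unlikely to, and CP-INADEQUATE would also leave gaps.

This approach rests on severe compression wood in young pine, so she should check that spruce behaves similarly. She can compare a 1D CP spectrum with direct-polarisation spectra at 2 s and 20 s. Sharp galactan lines favoured at 2 s would support staying with INADEQUATE. If the carbohydrate signals remain broad, she should continue as follows.

First, she should acquire identical CP-PDSD spectra of the compression wood and the galactan-poor opposite wood. Suitable settings are room temperature, 12 kHz spinning, 1 ms ramped contact, 2 s recycling and about 7 ms of indirect acquisition. The 30 ms mixing matters because it confines most transfer to one residue, whereas 400 ms reaches adjacent polymers. Both datasets need 50 Hz exponential broadening in the direct dimension and a squared sine bell in the indirect one.

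Next, she should take slices from each at 78.5 ppm for 4-linked galactose and 69.5 ppm for terminal galactose, and compute compression slice − k × opposite slice. Matching the cellulose C4 signal at 89 ppm gives a starting k. This removes much of the shared background, but only peaks whose positions survive changes in k should enter her table.

Finally, each difference should show a complete galactose pattern. The backbone should have C1 around 105 ppm, C2, C3 and C5 at 72–76 ppm, and C6 around 62 ppm. Broad peaks are acceptable. Sugar analysis of spare opposite wood will let her confirm the enrichment. Because that reference contains some galactan and differs in other polymers, she should report assignments without converting the differences into galactan content.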